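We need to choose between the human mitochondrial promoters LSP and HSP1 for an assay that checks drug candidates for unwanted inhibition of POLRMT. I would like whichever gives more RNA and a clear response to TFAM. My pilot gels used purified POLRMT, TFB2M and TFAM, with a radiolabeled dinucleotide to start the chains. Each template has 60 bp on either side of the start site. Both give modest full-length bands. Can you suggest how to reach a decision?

Repeat the pilot with a different primer before choosing, because those bands may understate what the promoters can do.

1. Switch to the +1 to +3 RNA trinucleotide, labeled on its 5′ phosphate. This matters most. At LSP, the dinucleotide slides along the three identical opening bases, or adds +4 prematurely and becomes a dead end. A +2 to +4 trimer seems the natural cure, but it is that very product and is a poor primer. The homopolymer trimer extends well and also works at HSP1.

2. Validate it on each promoter. Offer just the repeated nucleotide and check that no ladder forms. Separately, offer just the +4 nucleotide and look for efficient addition of one base. Then supply all four unlabeled NTPs and confirm full length by denaturing PAGE. Include your old primer, since the ranking is qualitative and rests on LSP.

3. Rebuild the HSP1 template with about 115 bp upstream and at least 95 bp downstream. Short downstream DNA can roughly halve its apparent TFAM activation. LSP needs only about 50 bp upstream, so yours is adequate.

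4. Begin with around 100 nM template and 1 µM each of POLRMT and TFB2M. Increase primer until yield stops rising, and keep it in excess over product.

5. Optimize TFAM separately for each promoter, because too much inhibits. Bracket 300 nM for LSP and 1 µM for HSP1.

6. Take samples while accumulation is linear, generally between 5 and 15 minutes.

7. Stop the gel before free primer runs off. Primed transcripts per template equal (run-off counts ÷ total lane counts) × (total primer concentration ÷ template concentration).

8. Choose using those values with and without TFAM. Activated LSP should give roughly 5–10. HSP1 without TFAM may give around one, but that activity is disputed, so rely on your own TFAM-free control.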